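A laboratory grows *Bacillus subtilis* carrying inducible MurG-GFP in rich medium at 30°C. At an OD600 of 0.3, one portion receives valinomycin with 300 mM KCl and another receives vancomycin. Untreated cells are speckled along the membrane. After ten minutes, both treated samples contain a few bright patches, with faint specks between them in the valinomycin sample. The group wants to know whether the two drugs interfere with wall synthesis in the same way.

The faint specks are the detail that separates these samples. MurG follows fluid membrane microdomains and apparently binds without the membrane potential. Depolarization clusters MreB, which is thought to gather some of these domains into patches while sparing others. Valinomycin therefore concentrates MurG, and matching the drugs by their bright patches would wrongly suggest a shared target.

Exclude cells that have lost phase density, then score large foci, small foci and cytosolic signal separately at 10 and 30 minutes, including a KCl-only control. Surviving small foci fit depolarization, although they dwindle with time. Their disappearance fits vancomycin, which binds lipid II. Displacement into the cytosol fits nisin, which also forms pores.

These patterns are qualitative and rest on one drug per class, so settle the mechanism with more specific assays. Confirm depolarization with both DiSC3(5) and GFP-MinD. Then overlay GFP-MreB images taken 30 seconds apart, judging only unclustered, membrane-bound signal. Complete overlap indicates arrested wall synthesis, as expected with vancomycin, whereas movement should continue under valinomycin.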